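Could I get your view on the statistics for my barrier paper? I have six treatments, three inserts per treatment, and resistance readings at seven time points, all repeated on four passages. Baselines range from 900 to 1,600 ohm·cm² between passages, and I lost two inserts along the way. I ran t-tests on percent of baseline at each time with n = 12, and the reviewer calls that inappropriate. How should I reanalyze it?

Use a linear mixed model. The reviewer is right, because inserts within a passage aren't independent biological replicates, so you have four replicates rather than twelve. Separate t-tests also ignore repeated measurement and inflate false positives.

Analyze the log of blank-subtracted resistance, with treatment, categorical time and their interaction as fixed effects. Use each insert's log baseline as a covariate, leaving that reading out of the response. Include random intercepts for passage, passage by treatment, passage by time, passage by treatment by time, and insert. Those treatment terms keep technical replicates from inflating your evidence. In R, lmerTest and emmeans will do this, with Kenward-Roger degrees of freedom.

Test the treatment by time interaction, then make only the comparisons you need, using Dunnett's adjustment against one control or Holm's for selected pairs. Report back-transformed ratios with 95% confidence intervals, and check the residuals. Keep any readings from the lost inserts taken before they failed, and state why they were lost.

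If the model won't fit, or you only need the overall effect, calculate each insert's area under the percent-of-baseline curve, average within treatment and passage, and run an ANOVA on those 24 values with passage as a block.

You can still plot percent of baseline, showing the four passage means and giving absolute baselines in the legend.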